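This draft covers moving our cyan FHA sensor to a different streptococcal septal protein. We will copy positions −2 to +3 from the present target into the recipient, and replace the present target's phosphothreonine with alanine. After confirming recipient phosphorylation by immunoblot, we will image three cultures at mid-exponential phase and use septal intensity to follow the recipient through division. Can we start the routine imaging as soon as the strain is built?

The draft assumes that a short sequence will confer binding on whichever protein receives it. A graft leaves behind the donor's other surfaces, along with its abundance and exposure, and these probably account for some of a binder's apparent selectivity. Removing the competitor doesn't supply them.

Your alanine substitution should clear the original signal, but the phosphorylated recipient may attract nothing. You could then mistake a dark septum for a stage at which the recipient is unphosphorylated. The local phosphopeptide is not enough to assign an FHA sensor its target in cells, so do the following first.

1. Image a pilot strain, and check its morphology in your working medium.
2. With the original site intact, compare FHA domains of differing preferences. Suspect phosphosite availability if all follow the original protein.
3. Model the sensor against both complete phosphoproteins. Use interfaces and predicted aligned errors to find contacts exclusive to the original.
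4. Change about two contact residues in that protein, in the sensor and in both. Verify phosphorylation and sensor abundance, and inspect for aggregates that could mimic lost binding.
5. In the alanine background, graft any supported surface together with the motif, or screen other domains. Neither approach is proven.
6. Begin routine imaging only when a new signal appears and depends on both the kinase and the recipient's threonine.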